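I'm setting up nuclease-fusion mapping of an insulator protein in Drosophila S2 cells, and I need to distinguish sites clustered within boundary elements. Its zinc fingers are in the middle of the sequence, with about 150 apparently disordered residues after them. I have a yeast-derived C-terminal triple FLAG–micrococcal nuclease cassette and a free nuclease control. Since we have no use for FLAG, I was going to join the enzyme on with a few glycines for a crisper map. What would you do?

Leave FLAG in, and use the whole linker of about 33 residues with MNase residues 83–231. Your disordered tail is already a much longer tether, so deleting a couple of dozen residues is unlikely to sharpen anything. Should that tail fold away from the DNA, the deletion might cost you cleavage altogether. Look at the N-terminal side instead, since relocating the enzyme is a better bet for altering the pattern. This advice rests on a handful of yeast factors, so you can check it by making your glycine version in parallel.

Before establishing more lines, verify that calcium triggers cutting, because expression alone proves nothing about reach. Start with a 10–60 second time course and select the point where known sites stand out best. Scale per-base fragment ends by genome size over mapped fragments, and subtract your control scaled likewise. Then average oriented, strong, solitary motifs to get the signature of one site, which may contain several peaks. Read the clusters against that signature and confirm by mutating motifs individually.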